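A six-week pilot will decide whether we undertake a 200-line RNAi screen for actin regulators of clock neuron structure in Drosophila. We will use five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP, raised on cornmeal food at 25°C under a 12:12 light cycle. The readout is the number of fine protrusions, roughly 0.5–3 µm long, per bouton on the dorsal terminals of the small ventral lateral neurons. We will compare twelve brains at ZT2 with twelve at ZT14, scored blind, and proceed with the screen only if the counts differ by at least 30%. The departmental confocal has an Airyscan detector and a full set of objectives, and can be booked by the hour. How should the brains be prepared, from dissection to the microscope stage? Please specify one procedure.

We would normally fix in formaldehyde, stain for GFP and mount in glycerol, which works well for the outline of the arbor. Here, though, we are counting thin membrane protrusions, so we need to ask whether they survive preparation. Light fixation is slow enough to let them retract or fragment, while strong fixation with glutaraldehyde holds them better but adds autofluorescence and dims GFP. Detergent and mounting media can damage or shrink them further. There may be a workable middle, but we have not established it, and losses at both time points could erase a real difference and cancel the screen.

What would we give up by leaving the brains alive? Antibody amplification helps faint structures, but mCD8::GFP is usually bright in these cells, the terminals lie fairly near the posterior surface, and we have Airyscan. Fixation also freezes the time of day, whereas an explant gradually deteriorates and loses its normal inputs. Over hours that would matter, but over fifteen minutes it should matter much less, and hourly booking lets us stagger the brains across days.

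Movement and light are the remaining objections. Slow, bright scans give more signal but blur moving tips and injure cells, while very fast, dim scans miss them. One small stack at modest power should be enough for a count. Light at ZT14 can reset the clock, but a brief exposure leaves little time for that to reshape the terminals.

So we will image live, unfixed brains. We dissect one at a time in room temperature adult haemolymph-like saline, settle it posterior side down on a polylysine-coated coverslip dish for an inverted stand, and leave it uncompressed in saline. We take one Airyscan stack with the high-aperture water immersion objective within fifteen minutes of dissection and thirty minutes of the target time. ZT14 flies stay dark until dissection under dim red light. I am fairly confident this is the safer preparation, although loss during fixation remains an inferred risk.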